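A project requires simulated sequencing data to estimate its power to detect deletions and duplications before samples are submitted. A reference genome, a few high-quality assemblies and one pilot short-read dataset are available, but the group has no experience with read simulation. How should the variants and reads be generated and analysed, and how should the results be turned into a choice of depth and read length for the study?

Simulate known variants in reads that mimic the pilot, then run the intended pipeline.

1. Measure the pilot's insert sizes, errors and duplication rate.
2. Derive realistic variants from the assemblies with SVIM-asm, supplement to about 200 per type and size class, and build haplotypes with VISOR.
3. Generate paired 100, 150 and 250 bp reads with ART, then downsample to 5, 10, 20, 30 and 40×, using three seeds.
4. Align with BWA-MEM, call with Manta or Delly plus CNVpytor, and score with Truvari, allowing duplications to match insertions.
5. Choose the cheapest design meeting a preset target, such as 90% recall and 95% precision, for the sizes and genotypes that matter.

Simulations are optimistic, especially in repeats, so check against the downsampled pilot and budget roughly 25% extra depth. In human Illumina data at least, even distinctive junctions can sequence poorly, particularly in duplications. If the pilot sample has an assembly, map real and simulated reads to it and count error-free reads crossing junctions that differ from the reference. Discount predicted recall where only real reads fail, as those variants may need long reads.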